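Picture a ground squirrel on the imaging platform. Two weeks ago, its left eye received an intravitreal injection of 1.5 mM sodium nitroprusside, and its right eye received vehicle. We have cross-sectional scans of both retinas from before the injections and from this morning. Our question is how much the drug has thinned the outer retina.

Compare each eye with its own earlier scan, and use separate squirrels given only vehicle as your controls. Nitroprusside at this dose can harm the opposite retina, so the gap between eyes may shrink or vanish despite real injury. Calculate loss as one minus the ratio of final to starting thickness. Average that across drug-injected eyes, then subtract the control animals' average. Now do the same for the opposite eyes, because they are an outcome too. The evidence for such injury is still slim, and this second comparison lets you check it yourself.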